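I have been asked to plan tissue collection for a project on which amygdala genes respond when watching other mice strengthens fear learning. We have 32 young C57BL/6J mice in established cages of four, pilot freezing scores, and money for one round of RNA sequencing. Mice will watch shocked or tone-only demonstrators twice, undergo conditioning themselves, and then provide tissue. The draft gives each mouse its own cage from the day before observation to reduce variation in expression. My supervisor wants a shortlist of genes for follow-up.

My shortlist will only mean something if observation really strengthens learning in the animals we sequence. That makes the cage plan my first concern. Living alone from the day before observation weakens later acquisition in C57BL/6J mice. Watching can roughly double freezing late in conditioning, and I could lose an uncertain share of that contrast. Isolating the controls too would not restore it, and neither would deeper sequencing.

I will therefore keep the existing fours together, including the night between observations. Both arms will get the same priming shock. After the last observation, each mouse will spend about 15 minutes alone before five tones and five pairings. I can handle variation by balancing collection times and accounting for cage in the expression model.

Before ordering libraries, I will calculate the percentage of preshock tone time spent immobile on trials 7–10 and confirm that observers exceed controls. The housing evidence is slim, and isolation might affect conditioning generally. Settling that would require crossing housing with observation, but either explanation gives me reason to keep these mice together.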